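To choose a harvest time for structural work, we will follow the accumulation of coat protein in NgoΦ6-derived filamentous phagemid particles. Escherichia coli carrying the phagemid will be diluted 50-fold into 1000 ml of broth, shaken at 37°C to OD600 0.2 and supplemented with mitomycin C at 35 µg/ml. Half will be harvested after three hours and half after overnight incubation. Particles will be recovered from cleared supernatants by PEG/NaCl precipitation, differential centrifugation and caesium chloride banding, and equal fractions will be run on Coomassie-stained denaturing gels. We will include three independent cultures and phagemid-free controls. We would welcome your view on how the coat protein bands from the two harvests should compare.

Let's start with why we might expect more coat protein overnight. Filamentous particles are extruded continuously and are stable in broth, so they accumulate for as long as the cells keep working. That takes phagemid replication, coat protein synthesis, ATP and an energised membrane.

Now we add mitomycin C. The standard induction method was developed on lysogens such as lambda, typically at roughly 0.5 to 2 µg/ml. It relies on damaging DNA enough to trigger the SOS response while leaving usable templates. Our 35 µg/ml is roughly 20 to 70 times that dose, in a thin culture, and we never wash it out. We should expect heavy crosslinking of both chromosome and phagemid, with rapid loss of viability. Damaged cells may export particles briefly, but sustained overnight production would need unusual drug resistance, which nothing here suggests.

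Could induction also change which proteins we see? Altered expression is unlikely to change the major coat protein, because assembly dictates what enters the filament. Contamination is more plausible, since dying cells release membrane fragments and proteins that PEG can precipitate. Caesium chloride banding should remove much of that, but extra overnight bands shared with the phagemid-free control would point to host debris.

So, as written, we should expect faint or undetectable coat protein bands at both harvests, with little or no gain overnight. That would reflect an early halt in production and tell us little about the best harvest time. Before committing litre cultures, we should check whether 35 ng/ml was intended, then run a small series with no drug and roughly 0.03, 0.3 and 1 µg/ml, following viable counts and DNase-resistant phagemid DNA in the supernatant. At a dose that leaves the cells productive, overnight should give the stronger band, best resolved on a Tricine gel because the coat protein is small.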